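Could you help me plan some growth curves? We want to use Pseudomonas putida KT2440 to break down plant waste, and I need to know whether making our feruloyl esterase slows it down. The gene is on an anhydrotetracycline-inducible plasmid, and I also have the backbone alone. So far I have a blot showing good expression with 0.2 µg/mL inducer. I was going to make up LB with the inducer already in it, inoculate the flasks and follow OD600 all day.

Let the cells grow before you add the inducer. In E. coli, anhydrotetracycline present from inoculation can slow cells carrying an empty tet vector, although it leaves plasmid-free cells unharmed. If that happens in your host, comparing induced with uninduced flasks would exaggerate the esterase's cost, while comparing against a slowed backbone could conceal it. Waiting until OD600 0.5 can avoid this in E. coli. The evidence is narrow and may not transfer to P. putida, so the plan includes a check.

1. Start at least three independent overnight cultures each of the esterase and backbone strains. Include plasmid-free KT2440 without antibiotic, to detect any direct sensitivity to the inducer.
2. Dilute to OD600 0.05 in LB without inducer.
3. As each flask reaches 0.5, divide it. Give one half 0.2 µg/mL anhydrotetracycline and the other the same volume of solvent.
4. Read OD600 immediately and every 30 minutes for four hours, diluting dense samples into the linear range.
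5. Check that the backbone's induced and uninduced curves overlap. If they separate, use less inducer or add it later, and repeat your blot under the new conditions.
6. At a time chosen beforehand, such as two hours, calculate doublings as D = log2(final OD / OD at induction).
7. For each culture, take ΔD = D(induced) − D(uninduced). Values more negative for the esterase than for the backbone indicate inhibition.
8. Look at the cells under a microscope, because filaments distort OD. If you see inhibition and the enzyme has a bulky fusion partner, repeat with a small tag.

This schedule leaves few doublings, so a mild cost could escape you. For a longer window, first induce the backbone alone at 0.1, 0.25 and 0.5, then use the earliest density that leaves its growth unchanged.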